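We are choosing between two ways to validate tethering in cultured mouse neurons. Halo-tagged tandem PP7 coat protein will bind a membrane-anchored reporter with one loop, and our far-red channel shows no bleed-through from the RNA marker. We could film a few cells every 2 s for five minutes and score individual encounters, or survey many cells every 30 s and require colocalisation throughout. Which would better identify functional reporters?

False colocalisation from bleed-through is the customary fear, but your channels are clean. I would look instead at the survey's assumption that a signal, once present, lasts until the next observation. Where things arrive and clear quickly, sparse sampling understates what has reached the target.

Brain imagers meet this with manganese tracer. Injected into mouse cortex, it can brighten the brainstem within hours and fade by the next day, probably as clearance outruns supply, so a late scan undersells a real connection.

Your target is the loop and your tracer is the coat protein. If it comes and goes, the survey will reject working reporters, and you may abandon a sound construct.

I would film the few cells. In U2OS cells, this protein stays on one loop for only about 3.6 s, despite nanomolar affinity in vitro, and the loop is filled again and again. The reason is unknown, so treat similar behaviour in neurons as a suspicion. Settle it with a pilot at 1 nM ligand and 0.3 s frames, checking that laser power barely affects dwell. If visits last seconds, use 100 nM ligand for your five-minute movies and accept any mRNA with one encounter of at least 8 s, alongside a loopless control.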